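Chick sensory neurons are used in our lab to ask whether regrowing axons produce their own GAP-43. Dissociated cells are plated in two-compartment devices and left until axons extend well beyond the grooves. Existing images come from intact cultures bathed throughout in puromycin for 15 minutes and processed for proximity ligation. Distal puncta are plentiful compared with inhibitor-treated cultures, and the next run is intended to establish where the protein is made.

The cell bodies were still attached when they received puromycin. Somatic labelling can yield axonal puncta across 750-µm grooves within 15 minutes, so the existing images show new GAP-43 of unresolved origin. Evidence for such crossover is limited, and its extent in chick neurons needs measuring.

1. Pulse only the axons, at lower fluid volume so that flow opposes leakage, and fix immediately. This gives axonal density A.
2. Image their cell bodies, because appreciable signal there means isolation failed.
3. Pulse only the somatic side of sister devices, with the volumes reversed. Somatic puncta verify labelling, and axonal density S measures crossover.
4. Inhibit translation in axons before an identical axonal pulse to obtain background B.
5. Apply GAP-43 siRNA only to axons for about 24 hours. Fewer puncta support specificity.
6. Compare puncta per tubulin-positive area at matched distances across independent cultures. A above B, with unlabelled cell bodies, supports local production, particularly if A also exceeds S.
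7. Try a shorter pulse if (S − B)/(A − B) is large. Leave A uncorrected for S, because its cell bodies were unlabelled.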